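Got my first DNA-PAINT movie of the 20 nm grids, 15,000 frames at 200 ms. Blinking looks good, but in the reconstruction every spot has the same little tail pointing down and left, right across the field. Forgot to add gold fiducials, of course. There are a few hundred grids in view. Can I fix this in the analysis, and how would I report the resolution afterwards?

Yes, very probably. Identical tails across the field point to drift during your 50-minute movie, and the grids themselves make excellent fiducials. To confirm, colour the localizations by frame: drift gives a time progression along each tail.

1. In Picasso Render, run redundant cross-correlation (RCC) with about 1,000 frames per segment. Try 500 if the drift is fast, or 2,000 if the trace is noisy.
2. Pick 10 to 20 clean, isolated grids, use "Pick similar" to collect the rest, and run "Undrift from picked".
3. Once the sites are resolved, repeat with individual sites as picks.
4. If tails remain, discard any stretch with a jump or lost focus, often the first few minutes. Tails present at all times suggest an optical problem, so check alignment and the immersion oil with beads.

Report NeNA localization precision alongside the measured width of single sites after correction, since NeNA barely sees slow drift. Fit many sites, ideally from grids not used as fiducials, and quote the FWHM (2.35 times sigma) as your resolution estimate, with its spread and sample size. Add a profile showing the 20 nm spacing, state the correction method, and label any averaged images. Fourier ring correlation is a useful supplement, but repeated binding can flatter it.

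Next time, let the mounted sample settle for 15 minutes before recording.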